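Can putting in more sample make a measurement worse? Apparently so for sheep nasal swabs, where undiluted DNA can inhibit the PCR for a respiratory bacterium. Diluting tenfold uncovers extra carriers. The abundant background DNA is possibly responsible, though that is unproven.

I also read about an enzyme test for a polymer released by diatoms. Concentrated medium can test blank until the polymer is separated chromatographically, possibly because neighbouring polymers obstruct the enzymes. In each case, the effort to supply plenty of target also supplies whatever hinders its detection.

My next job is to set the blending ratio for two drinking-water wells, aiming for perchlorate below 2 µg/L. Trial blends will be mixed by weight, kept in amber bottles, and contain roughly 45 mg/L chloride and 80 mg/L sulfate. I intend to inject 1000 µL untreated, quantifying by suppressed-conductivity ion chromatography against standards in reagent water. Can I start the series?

I too am counting on a generous helping of unpurified material, which burdens the measurement in a way my standards never do. The loop is my undiluted extract, and the major anions are my background. They can spoil integration by putting perchlorate on the tail of a huge peak. I might then allow too much of the more contaminated well into the blend. Copying the tenfold dilution won't do, as it would leave too little to quantify.

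Around 1 µg/L, everyday anion levels can cost 30–50% of the reading, with larger injections and weaker samples suffering most. Labs don't all agree, so a recovery test comes first. I'll spike matching perchlorate-free water at 2 and 5 µg/L and compare it with clean standards at 500, 700 and 1000 µL. I need 85–115% recovery and a quantifiable peak. Failing that, I'll use barium/silver/hydrogen cartridges, treating blanks and spikes alike, and confirm the chosen blend by matrix-matched calibration.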